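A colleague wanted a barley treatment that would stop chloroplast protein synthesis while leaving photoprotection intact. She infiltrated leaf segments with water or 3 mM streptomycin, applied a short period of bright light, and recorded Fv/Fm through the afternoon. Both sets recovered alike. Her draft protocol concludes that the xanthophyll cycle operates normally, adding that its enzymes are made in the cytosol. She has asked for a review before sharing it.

Measure the pigments in both sets before keeping that conclusion. Streptomycin can delay the conversion of zeaxanthin back to violaxanthin after stress too mild to separate the Fv/Fm curves. Cytosolic synthesis offers no assurance, because the effect seems indirect and may follow the interruption of photosystem II repair.

Repeat the run with segments collected before the light, immediately afterwards, and at intervals over four hours at 10–20 µmol photons m⁻² s⁻¹. Darken each for five minutes, read Fv/Fm, and freeze that same segment. Quantify violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) by HPLC, then plot the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). If treated segments reach the same peak but come down more slowly, the protocol cannot claim a normal cycle.

Support for this effect is narrow, and barley may differ, so run a pilot and choose enough replicates to detect roughly ten percentage points. Also confirm that treated segments fail to regain Fv/Fm after severe stress, since poor uptake could make the treatment look harmless.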